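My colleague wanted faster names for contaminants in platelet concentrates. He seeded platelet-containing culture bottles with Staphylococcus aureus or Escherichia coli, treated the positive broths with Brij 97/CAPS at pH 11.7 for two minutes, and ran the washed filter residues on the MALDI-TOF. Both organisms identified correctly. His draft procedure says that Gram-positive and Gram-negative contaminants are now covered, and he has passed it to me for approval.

I cannot approve that scope, because one species does not establish buffer tolerance for its whole Gram group. The most important omission is *Cutibacterium acnes*, a frequent platelet contaminant. Although its wall is thick, this preparation may never identify it. The loss is attributed to lysis in the buffer followed by passage through the filter, which is also blamed for frequent *Neisseria meningitidis* failures. Harsher extraction would come too late to help.

The evidence is limited, comes from blood cultures and is inconsistent across laboratories, so he should check it in our own material. He should list the contaminants that matter and seed each into platelet-containing bottles, running *E. coli* alongside. He should also identify colonies of every strain to exclude a library gap. Agreement should then be reported separately for each species, since a pooled percentage could conceal one that always fails.

Until it passes, *C. acnes* should be identified from anaerobic subculture of untreated broth. Detergent-free differential centrifugation might be quicker, but it would require its own validation. Every bottle should still be plated.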